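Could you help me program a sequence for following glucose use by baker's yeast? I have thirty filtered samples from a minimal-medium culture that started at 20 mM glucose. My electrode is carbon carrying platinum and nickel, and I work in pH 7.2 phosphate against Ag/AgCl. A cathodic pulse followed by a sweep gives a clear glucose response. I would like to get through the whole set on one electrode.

The key addition to your sequence is a minute at −0.2 V after each sweep. Without it, the response tends to fade with use, and your yeast will appear to have consumed more sugar than they did.

You might expect an electrode containing platinum to need oxidative cleaning. Your platinum, though, is mainly making hydroxide, and the sugar reacts on NiOOH. The likely foulant is gluconate, an anion that binds oxidized nickel and lets go under mildly reducing conditions. Resting at just 0 or +0.2 V makes reuse worse. Your strong cathodic pulse is no substitute, possibly because it drives the bound product into further reactions.

Program this loop with the stirrer off:

1. Generate hydroxide at −0.9 V for 20 s.
2. Without pausing, sweep from 0 to +0.8 V and back, initially at 50 mV/s.
3. Leave the sample in place and apply −0.2 V for 60 s.
4. Change to the next solution.

Run the loop five times in fresh buffer first. Look for a smaller background and clearer nickel peaks.

Next, tune step 3, since those values are not an established optimum. Measure your strongest standard repeatedly, giving one electrode no hold and others holds near −0.2 V. Keep whichever setting is steadiest, including in the raw peak currents.

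For calibration, divide the oxidation current near +0.7 V by the reduction current near +0.5 V and take the absolute value. This ratio stays linear to higher concentrations, typically a few millimolar, but can mask surface loss and has a poorer detection limit. Find both limits yourself, then dilute early samples about tenfold and late ones less.

Finally, confirm that buffer returns to baseline and that glucose added to spent medium is recovered. That matters because nickel can also oxidize the ethanol your yeast produce.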